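How can a procedure work well and still give too low an answer? In fish retinas, hybridization can label cone cells cleanly yet underestimate their density, probably because the processing sweeps some away. Counting more sites cannot recover cells that are no longer there.

In rice leaves, brief fixation and chemical clearing can give excellent transparency while fluorescent reporters fade, so that positive cells are missed. Inadequate entry of fixative is a possible explanation. The shared pattern is that success at the intended task says nothing about what else has been lost.

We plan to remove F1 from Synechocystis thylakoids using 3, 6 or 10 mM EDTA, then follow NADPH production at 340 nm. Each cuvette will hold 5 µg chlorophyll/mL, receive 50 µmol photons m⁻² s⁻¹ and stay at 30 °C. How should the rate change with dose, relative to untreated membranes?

Again, a harsh step comes before a readout that needs delicate parts intact.

| Sample | Intended effect | Unintended loss | What reads low |
|---|---|---|---|
| Retina | Labelling | Probably cones | Cell density |
| Leaf | Transparency | Fluorescence | Positive cell count |
| Thylakoid | F1 removal | Phycobilisome antennae | Gain from uncoupling |

The analogy suggests looking for a loss, but its identity and size are particular to this system. EDTA detaches the antennae, and in dim light this offsets the relief of proton backpressure. Expect a nearly flat gain of about 35%, which gives a false impression of the most that uncoupling can do.

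The microscopists must avoid their losses, whereas this one can be reversed:

- Wash out the EDTA twice, using buffer with 10 mM MgCl₂.
- Give all membranes, including controls, purified phycobilisomes containing about 18 µg phycocyanin and 9 µg allophycocyanin per 5 µg chlorophyll.
- Leave them for 20 minutes in darkness at room temperature, then pellet.
- Assay, expecting the 10 mM sample to reach about twice the control rate, close to that given by 5 µM FCCP.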